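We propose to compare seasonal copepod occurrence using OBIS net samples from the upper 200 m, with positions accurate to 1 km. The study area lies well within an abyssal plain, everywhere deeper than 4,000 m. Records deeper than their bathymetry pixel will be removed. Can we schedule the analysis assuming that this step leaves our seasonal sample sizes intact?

Review. A hard cutoff can be expensive when real values lie within measurement error of it. In shelf compilations, bottom samples probably suffer this way: pixel filtering can take about half of depth-bearing records, against roughly 0.3% for a coarse contour check. Experience is mixed, so any later shelf extension should measure and report each loss separately.

Your nets, however, clear the bottom by at least 3,800 m. Neither a kilometre's displacement on that plain nor ordinary grid error could close the gap. Apply the filter as written, note the retained count as usual, and schedule the analysis around the full seasonal sample sizes.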